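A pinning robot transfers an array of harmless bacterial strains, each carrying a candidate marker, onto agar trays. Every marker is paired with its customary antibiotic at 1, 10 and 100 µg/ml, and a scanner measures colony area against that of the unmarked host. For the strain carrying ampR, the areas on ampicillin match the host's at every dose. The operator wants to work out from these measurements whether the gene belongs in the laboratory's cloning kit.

A pinned colony grows when the dose lies below its inhibitory threshold. Call the host's threshold H(d,m) and the marked strain's R(d,m), for drug d and medium m. Selection at concentration c requires H(d,m) ≤ c < R(d,m).

Both thresholds depend on drug and medium, so even equality on ampicillin agar leaves other combinations undetermined. Furthermore, tenfold steps can miss the interval whenever R/H is below ten.

Therefore, before rejecting ampR, measure both thresholds with carbenicillin and ampicillin, on agar and in broth, subdividing the interval where growth stops. Judge each combination separately.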